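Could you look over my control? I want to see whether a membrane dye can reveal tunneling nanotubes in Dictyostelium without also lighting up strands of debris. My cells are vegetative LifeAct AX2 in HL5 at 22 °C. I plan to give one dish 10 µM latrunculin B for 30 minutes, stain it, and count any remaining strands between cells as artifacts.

Latrunculin B is the customary way to remove nanotubes, but in your cells that dose reversibly increases them more than tenfold. You would be calling real tubes artifacts. Switch to 50 µM cytochalasin D, which leaves none detectable. Using live brightfield and equal DMSO, compare vehicle, each drug and the pair, watching the pair most closely because untreated tubes are rare. It's unclear how well cells tolerate this much, so check shape and movement after washout. If both cytochalasin D dishes are tube-free and recover, test your dye against that treatment.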